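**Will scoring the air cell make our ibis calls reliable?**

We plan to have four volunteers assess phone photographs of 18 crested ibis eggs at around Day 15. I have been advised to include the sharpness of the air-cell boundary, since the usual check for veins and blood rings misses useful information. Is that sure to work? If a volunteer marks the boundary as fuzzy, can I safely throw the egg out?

No. It is a strong cue, but expect roughly one novice call in five or six to be wrong, and expect your volunteers to disagree.

The advice is still right. In these photographs, a crisp boundary at the blunt end favors a living embryo. It sharpens over Days 7–12, so fuzziness on Day 15 favors death or infertility. Checking only veins and rings wastes that information, and informal observation indicates that ibis embryos also die without a distinct ring. One possible gap is that blurring may come from decay, in which case a freshly dead egg could still look crisp.

Candle daily through Day 24 in a dark room with a heat-free lamp, photographing both ends in under 3 minutes. Give the volunteers reference images, and have them record the boundary, the vessels and the shadow at the pointed end. An evenly dark, well-outlined shadow also favors life.

Put any fuzzy Day 15 egg back and candle it over the next days. Base its removal on halted growth, shifting shadows and fluid running into the air cell on tilting.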